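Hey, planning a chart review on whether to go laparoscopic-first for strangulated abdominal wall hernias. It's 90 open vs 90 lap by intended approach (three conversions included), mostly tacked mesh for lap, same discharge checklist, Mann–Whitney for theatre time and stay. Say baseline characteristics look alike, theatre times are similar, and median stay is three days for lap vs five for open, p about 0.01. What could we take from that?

The obvious reading is that starting laparoscopically gets patients home about two days sooner with no evident cost in theatre time. Mann–Whitney suits these skewed outcomes, and the shared checklist makes different discharge standards an unlikely explanation.

Could the three conversions distort that, given that they ended up with open surgery? They are only about 3% of the lap group. Even if they had the longest operations and stays, removing them would move the median by just one and a half positions in the ordered list. They would also most likely make lap look worse, so including them wouldn't create its advantage. And they belong there, because occasionally having to convert is part of a laparoscopic-first policy. Keep them as assigned and report the conversion rate.

As with any chart review, surgeons chose the approach, so this is an association, although similar baseline characteristics make it more convincing and it applies best to patients who could reasonably have had either operation.

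So the straightforward reading holds. You could report that, in groups with comparable recorded characteristics, an intended laparoscopic repair was associated with a median stay of three days versus five, with similar theatre times and only three conversions in 90. That is a clinically useful difference, unlikely to be chance alone, and on these outcomes it supports going laparoscopic-first in suitable patients.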